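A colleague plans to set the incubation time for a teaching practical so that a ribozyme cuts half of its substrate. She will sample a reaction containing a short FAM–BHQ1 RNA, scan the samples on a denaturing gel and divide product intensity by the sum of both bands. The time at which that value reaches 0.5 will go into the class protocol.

She should first measure the product-to-intact brightness ratio, f, on her own gel. Using equally loaded, unstained lanes with background subtracted, she can divide the plateau product signal by the intact signal lost since time zero. The fraction cut is then product/(product + f × intact).

Intact FAM–BHQ1 RNA can be a little over half as bright as its product in a gel. Her raw ratio would then reach 0.5 too early, while assuming strong quenching would put the halfway point too late. The protocol should use the time at which the corrected fraction reaches 0.5.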